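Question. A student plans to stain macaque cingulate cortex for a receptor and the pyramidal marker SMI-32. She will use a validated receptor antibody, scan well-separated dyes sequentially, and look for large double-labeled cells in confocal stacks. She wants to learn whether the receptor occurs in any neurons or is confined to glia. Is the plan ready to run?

Model answer. Bleed-through is the obvious worry, but sequential scanning of well-separated dyes deals with it. More interesting is her reliance on a single identifier. When other populations share an identifier, their traits are assigned to the intended one. In stool DNA, for instance, genes taken to mark a bile acid pathway overcall it, probably because bacteria without the pathway carry similar genes.

SMI-32 likewise labels some large multipolar cells, probably interneurons, which can falsely suggest pyramidal expression. That matters only when the conclusion distinguishes one kind of neuron from another. Hers distinguishes neurons from glia, and a receptor-bearing interneuron answers it just as well as a pyramidal cell.

The plan is ready as a search for neuronal expression, though finding no overlap would not show confinement to glia, because SMI-32 leaves many neurons unstained. She should run it as written and report clear double-labeled cells as evidence of neuronal expression.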